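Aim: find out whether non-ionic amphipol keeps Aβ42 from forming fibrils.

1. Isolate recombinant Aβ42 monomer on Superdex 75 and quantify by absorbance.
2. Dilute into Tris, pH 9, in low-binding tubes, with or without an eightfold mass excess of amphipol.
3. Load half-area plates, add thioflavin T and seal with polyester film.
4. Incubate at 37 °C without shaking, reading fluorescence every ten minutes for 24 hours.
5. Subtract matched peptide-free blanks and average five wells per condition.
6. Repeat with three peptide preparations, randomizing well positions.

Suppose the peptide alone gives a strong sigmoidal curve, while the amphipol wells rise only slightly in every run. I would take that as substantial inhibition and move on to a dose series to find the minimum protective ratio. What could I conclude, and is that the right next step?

Thioflavin T reports fibrils only when the dye reaches their surface and becomes fluorescent there. A small rise could therefore mean that few fibrils formed, or that fibrils formed and were poorly reported.

Some possible problems are already handled. Size exclusion removes most pre-existing seeds, low-binding tubes limit peptide loss, and sealing limits evaporation. Although pH 9 slows aggregation and can degrade some dye, the strong control curve shows that both assembly and detection work in this buffer. The conclusion would simply apply to that pH.

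The amphipol raises a more serious difficulty. At an eightfold mass excess, its hydrophobic domains could take up dye, or the polymer could coat fibrils and cover their binding sites. Being non-ionic makes electrostatic capture unlikely but leaves both routes open. Peptide-free blanks remove the polymer's own fluorescence contribution, yet cannot reveal signal lost from fibrils, because they contain none. The peptide could also assemble into a different fibril form that stains weakly. Alternatively, it could remain in amphipol-bound oligomers, which would be real inhibition of fibril formation without preservation of monomer. All these outcomes would repeat across preparations, and all could give a convincing dose response. The resulting minimum protective ratio might then only be the ratio that hides the signal.

The supported conclusion is that amphipol suppresses thioflavin T fluorescence over 24 hours. Inhibition is plausible, but the risk of masking is substantial, and these curves cannot separate the two. Two checks should precede the dose series. First, add amphipol at the same ratio to preformed fibrils and follow fluorescence against a buffer-diluted control, since a prompt fall would suggest interference. Second, examine the endpoint mixtures without relying on dye, using negative-stain electron microscopy together with centrifugation and measurement of peptide in pellet and supernatant. If fibrils are scarce and most peptide is recovered in solution, inhibition can be claimed with good confidence and the dose series is justified.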